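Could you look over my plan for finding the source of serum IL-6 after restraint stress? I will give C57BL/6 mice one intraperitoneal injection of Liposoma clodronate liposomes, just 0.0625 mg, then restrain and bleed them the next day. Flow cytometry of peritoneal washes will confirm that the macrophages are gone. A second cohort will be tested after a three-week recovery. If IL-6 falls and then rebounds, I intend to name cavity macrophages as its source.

That injection also destroys most Kupffer cells within a day, so lower IL-6 could reflect loss of liver macrophages. A peritoneal wash cannot distinguish these possibilities. At 24 hours, count total and TIM4-positive macrophages in liver, omentum and lavage from three or four treated mice and as many PBS controls. Stain the recovery cohort for TIM4 too: the liver refills with TIM4-negative Kupffer cells, which your gate must include. Describe any IL-6 drop as following depletion in several tissues, and name the cavity only once a separate experiment implicates it.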